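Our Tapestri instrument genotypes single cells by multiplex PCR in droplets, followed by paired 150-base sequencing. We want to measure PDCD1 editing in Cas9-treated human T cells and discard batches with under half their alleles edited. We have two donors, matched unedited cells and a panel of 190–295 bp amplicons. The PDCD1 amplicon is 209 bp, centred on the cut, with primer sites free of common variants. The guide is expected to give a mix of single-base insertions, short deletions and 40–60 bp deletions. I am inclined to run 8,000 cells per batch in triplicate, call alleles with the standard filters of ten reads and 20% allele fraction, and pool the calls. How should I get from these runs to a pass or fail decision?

Editing changes the length of the molecule you are counting. A 40–60 bp deletion turns your 209 bp amplicon into 149–169 bp, well below the panel's 190 bp lower end. Shorter products often amplify better, but they then pass through bead cleanups intended to discard short primer products. Even with adapters attached, your deletion alleles risk being partly washed away, and the net bias depends on the actual cutoff.

Your filters could turn that loss into wrong genotypes. In a cell with one deleted and one normal allele, the deletion drops below 20% once its relative recovery falls below a quarter, and the cell is called unedited. Cells with two such deletions may miss ten reads and disappear. If just 12% of cells lose their only edited allele, a batch that is truly 55% edited reads as 49%. Unedited controls cannot reveal this, and triplicates would repeat it.

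Primer loss and read length worry me much less. The cut lies about 105 bases from each end, so the expected deletions should generally spare the primers, and 150-base reads will cross their junctions. Sampling noise is also minor, since even a few thousand called cells give a standard error below one percentage point. Random allele dropout removes edited and normal copies alike, so it largely cancels.

Length bias is therefore a credible risk of failing good batches, although I cannot tell its size in advance. Before trusting pooled calls, run cells known to be heterozygous for a roughly 60 bp deletion at this site through the whole workflow. If they are miscalled disproportionately, lengthen the amplicon to about 270 bp, keeping every expected product within the panel's range, and confirm balanced recovery. Then pool the triplicates within each batch, divide edited alleles by all called alleles, and pass batches at or above 50%.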